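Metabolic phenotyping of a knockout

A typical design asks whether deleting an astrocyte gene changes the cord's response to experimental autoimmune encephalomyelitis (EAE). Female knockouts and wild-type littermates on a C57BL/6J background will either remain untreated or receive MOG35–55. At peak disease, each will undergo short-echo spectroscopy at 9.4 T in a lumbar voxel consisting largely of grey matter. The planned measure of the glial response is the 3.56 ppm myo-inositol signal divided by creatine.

A genotype difference at this position need not be glial, because glycine supplies a substantial share of the signal. In wild-type mice, peak EAE raises fitted glycine by around 30%. Myo-inositol estimates mostly fail at that stage, leaving an accompanying increase possible.

Model glycine and myo-inositol together in all four groups. Count the failed estimates, compare residuals with and without glycine, and examine how strongly the two estimates correlate. Unless they separate reliably throughout, compare genotypes on glycine plus myo-inositol. Require histology before concluding that the deletion alters gliosis.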